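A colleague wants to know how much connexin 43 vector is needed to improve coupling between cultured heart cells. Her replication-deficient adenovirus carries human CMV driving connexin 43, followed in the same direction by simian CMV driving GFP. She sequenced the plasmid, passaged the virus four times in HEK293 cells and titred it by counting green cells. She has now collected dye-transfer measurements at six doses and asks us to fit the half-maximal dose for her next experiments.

The fit should wait, because the dose axis may be badly wrong. Human and simian CMV promoters can recombine during virus growth despite only about 61% identity. Here that would remove connexin 43 and leave a virus that still grows and makes GFP. The gene can be nearly gone within three passages, and neither plasmid sequencing nor her titre would show it. Evidence for this pair is limited, so her own stock must settle the matter.

She should digest DNA from the purified virus beside the plasmid, using enzymes that release the connexin gene, and look for a weakened fragment and new bands. She should then measure connexin and backbone copies by digital PCR and calculate:

Retained fraction = (connexin/backbone in virus) / (connexin/backbone in plasmid).

Multiplying each nominal dose by this fraction estimates the most intact vector she could have delivered. If loss is substantial, she should rebuild with human CMV and the unrelated EF1α promoter, use different polyadenylation signals, verify the new stock and repeat the series before fitting.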